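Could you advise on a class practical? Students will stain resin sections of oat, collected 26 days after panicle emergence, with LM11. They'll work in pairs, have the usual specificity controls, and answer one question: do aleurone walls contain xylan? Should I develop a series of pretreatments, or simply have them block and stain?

Judging a polymer by one antibody always raises the question of access, since obstructed sites make abundant material look sparse. The receptor Siglec-1, for example, is undercounted by one antibody when it clings to sugars on its own cell. In oat, three to four layers beneath the aleurone stay nearly blank even after arabinofuranosidase. Interpreting them takes urea swelling and NaOH, which probably works by removing acetyl groups.

To mislead anyone, though, this effect needs a conclusion drawn from weak or missing signal. Your students are asking only about presence in the aleurone, which labels at this stage without enzyme or alkali. Revealing more xylan couldn't change their yes.

Simply block in 1% BSA for 30 minutes, then apply LM11 for an hour at room temperature and overnight at 4 °C.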